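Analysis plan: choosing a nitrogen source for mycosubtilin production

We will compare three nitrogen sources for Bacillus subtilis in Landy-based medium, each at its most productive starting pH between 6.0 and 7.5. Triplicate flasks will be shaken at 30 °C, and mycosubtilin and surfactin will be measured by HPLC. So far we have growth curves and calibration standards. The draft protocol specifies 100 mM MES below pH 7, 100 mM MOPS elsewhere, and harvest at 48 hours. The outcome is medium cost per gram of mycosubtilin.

Two amendments are needed before costs can be compared.

First, all buffered flasks will contain 100 mM MOPS alone (20.9 g/L free acid). MES at 100 mM can lower mycosubtilin roughly sixfold, which would inflate the apparent cost of every acidic condition. We accept slightly greater drift in exchange. Each nitrogen source will also have an unbuffered control.

Second, we will record pH, dry biomass and both products every 12 hours for at least 72 hours, extending while titers rise. Mycosubtilin can peak and decline, while surfactin can accumulate after 48 hours, so a fixed harvest could misstate both yield and purity.

For each source, we will select starting pH and harvest time jointly, checking the measured pH curves. Cost per gram will equal medium cost per liter divided by titer in grams per liter at that harvest.

Evidence for MES suppression is limited to one strain and medium. Any later use of MES will therefore require a comparison with MOPS in our strain at the same starting pH.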